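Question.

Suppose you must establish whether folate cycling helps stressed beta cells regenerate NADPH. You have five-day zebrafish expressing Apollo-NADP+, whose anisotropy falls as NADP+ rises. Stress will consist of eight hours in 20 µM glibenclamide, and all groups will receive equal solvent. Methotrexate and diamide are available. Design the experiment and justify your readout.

Model answer. Solvent toxicity cannot explain group differences, because solvent is matched.

The harder problem is inferring one pathway's role from a drug that may affect a connected process. If that process pushes the signal the other way, the role is masked. Blocking N-type calcium channels in dendrites can even raise calcium, because coupled potassium channels open less and the voltage spike lengthens.

Here, blocking folate cycling should leave NADP+ oxidised. However, stress appears to enlarge the NADP+ pool, and lengthy methotrexate exposure may prevent this by inhibiting NAD kinase. Starting both drugs together abolishes the deficit, falsely suggesting no contribution.

I would therefore retain the eight-hour stress, allowing adaptation, and give 50 µM methotrexate or vehicle only in its final hour. Unstressed and continuously co-treated groups would run alongside, with 10 to 15 fish each. I would record five minutes of baseline, five in 10 mM diamide and ten of washout, without forcing fits back to baseline. My readout would be final minus baseline anisotropy, because acute methotrexate lowers the plateau without detectably slowing recovery.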